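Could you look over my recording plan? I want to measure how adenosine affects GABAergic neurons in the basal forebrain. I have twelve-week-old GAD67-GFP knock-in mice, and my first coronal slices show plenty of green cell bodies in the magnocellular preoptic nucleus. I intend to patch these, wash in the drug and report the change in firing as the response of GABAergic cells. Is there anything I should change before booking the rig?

Your cells glow because the Gad1 locus drives GFP directly, so their fluorescence reflects recent expression of that gene.

Trouble can arise when the label comes from a Cre reporter cross, in which Cre activity at any age leaves a permanent mark. In this region, a Vgat-IRES-Cre cross can mark most cholinergic neurons too. With that driver, you would inject about 30 nl of Cre-dependent AAV into adults and record four weeks later. ChAT-Cre crosses, by contrast, are usually about as specific as virus.

Your knock-in involves no recombination and keeps no permanent record of development, so go ahead as planned. Patch healthy green cells with biocytin in the pipette, record a stable baseline, apply adenosine and wash it out. Compare each cell's firing in the drug with its own baseline, and describe the sample as GAD67-GFP-positive neurons.

Labeling results differ among labs, so include the ordinary histology. Stain a few sections for ChAT and confirm that the green cells in your nucleus are essentially all negative.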